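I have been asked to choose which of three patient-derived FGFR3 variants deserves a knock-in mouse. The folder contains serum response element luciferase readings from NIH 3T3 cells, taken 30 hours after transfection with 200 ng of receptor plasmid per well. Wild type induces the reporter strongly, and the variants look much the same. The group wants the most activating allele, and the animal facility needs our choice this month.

These readings arise as receptor accumulates, drives a kinase cascade and turns on luciferase. That chain has a maximum output. A strong allele gets there first, but overexpressed wild type can catch up within a day, so my apparent tie could conceal a threefold gap. I cannot pick a mouse from it.

I'll repeat the transfection in 24-well plates with 100 ng each of receptor and reporter, harvesting about 9 hours after the mix goes on. The length of the cascade is no reason to delay. I'll also run a 24-hour series, doubling receptor plasmid from 6 ng to the plateau, with reporter fixed and empty vector balancing total DNA.

For each condition separately, I'll divide by the matching empty-vector signal, then divide variant induction by wild-type induction. Support for 9 hours is narrow, so I'll rank alleles only where signals are clearly above control and still climbing, and where a matched blot shows equal receptor. An allele that leads both early and at low doses is my candidate.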